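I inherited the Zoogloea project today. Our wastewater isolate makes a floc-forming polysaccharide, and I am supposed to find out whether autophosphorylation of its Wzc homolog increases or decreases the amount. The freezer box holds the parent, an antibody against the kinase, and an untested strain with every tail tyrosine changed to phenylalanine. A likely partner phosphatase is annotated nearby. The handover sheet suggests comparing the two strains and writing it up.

What would that comparison actually tell me? The mutant lacks phosphate, but it also lacks the hydroxyls. If one of those anchors the tail to the next subunit, I would lose the same contact that phosphorylation breaks. I could label the strain unphosphorylated while measuring phosphorylated behavior. I need to move phosphorylation in both directions without touching the tail.

First I will align the kinase, find its Walker A lysine and substitute alanine. A knockout would confuse things, because export may depend on the protein being there. Next I will delete the phosphatase. A catalytic cysteine-to-serine change is another option if it has that cysteine, but I cannot assume the two are equivalent. Then I will make the double mutant, which ought to look like the dead kinase if the phosphatase simply undoes its work.

I will extract and quantify polymer per unit biomass from these three and the parent, since I could miss a gain by eye. If the dead kinase goes up and the phosphatase mutant goes down, I will infer inhibition. If they swap, I will infer stimulation. Two decreases would leave me weighing cycling against lost protein or poor nucleotide binding.

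I also need kinase and phosphotyrosine blots. A faint kinase band can accompany higher output. A blank phosphotyrosine lane proves little while the phosphatase is active, so my inactivation check is the double against the phosphatase mutant.

Only then does the freezer strain become useful for mapping. If it matches the dead kinase, I can accept it as a mimic. Otherwise I will compare oligomer masses by size-exclusion chromatography with light scattering, including phosphatase-treated wild type because the protein may phosphorylate itself during expression.

I should stay open about the outcome. The reversal comes from one organism, with a mechanism inferred from related structures and isolated domains. My strains also cannot exclude effects through other substrates.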